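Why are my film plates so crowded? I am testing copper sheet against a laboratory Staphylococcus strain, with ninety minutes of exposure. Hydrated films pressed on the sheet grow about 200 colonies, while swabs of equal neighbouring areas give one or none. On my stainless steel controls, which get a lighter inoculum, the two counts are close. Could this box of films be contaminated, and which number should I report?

Report both, separately. An unused film will check for contamination, but this pattern is expected. Contact plating on copper commonly yields 100–1,000 times more colonies than swabbing, even when the two agree on steel. The likely, though unproven, reason is that copper-injured cells recover when laid directly on gel and die when rubbed and vortexed. Good swab recovery from steel therefore tells you little about copper.

Repeat with the same inoculum on both metals, using several loads to get countable plates. Match area, exposure, medium and incubation, and sample each patch only once. For each metal, calculate G = mean log10(contact count) − mean log10(swab count). G(copper) − G(steel) is the copper-specific effect.

Plate all the swab liquid. Blanks mean below detection, so gaps involving them are lower bounds. You can also split one swab's liquid between film and agar, though the medium is unlikely to explain much.

Finally, calculate mean log10(steel count) − mean log10(copper count) within each method. Swabs better resemble standard efficacy tests, while films detect more recoverable cells.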